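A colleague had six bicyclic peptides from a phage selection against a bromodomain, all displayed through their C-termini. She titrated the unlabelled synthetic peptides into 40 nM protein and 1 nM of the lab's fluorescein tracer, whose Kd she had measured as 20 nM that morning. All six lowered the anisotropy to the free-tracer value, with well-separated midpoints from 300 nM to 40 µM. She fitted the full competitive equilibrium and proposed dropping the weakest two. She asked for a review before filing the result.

Her ranking can stand. A weak result deserves suspicion when it comes from a hit carrying a dye at just one position. The dye and linker might clash with the target or disturb the peptide, even at the end that was joined to phage, and a tight binder can then look weak. Such a hit needs testing with the dye moved or removed before anyone discards it.

Here the six peptides being ranked were unlabelled. Only the tracer carried fluorescein, and any effect on its binding is already included in its measured Kd. The review therefore follows the ordinary steps.

First, check that about 50–80% of the tracer starts out bound. The bound fraction is f = [S − √(S² − 4RL)]/(2L), where R is total protein, L is total tracer and S = R + L + Kd. With R = 40, L = 1 and Kd = 20, all in nM, f is about 0.66, which is suitable.

Second, check the model. The shortcut Ki = IC50/(1 + L/Kd) neglects depletion and would be unsuitable with this much tracer bound. She correctly used the full equilibrium.

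Third, check that each hit competes. A peptide that fails to displace the tracer might simply bind elsewhere, but all six displaced it completely.

Fourth, check that the assay can separate the hits. Midpoints bunched near the protein concentration would call for surface plasmon resonance. Hers are spread out, and the lowest is more than seven times that concentration.

Finally, order the peptides by fitted Ki and drop the weakest two as proposed. Several copies on one phage can carry a weak binder through selection, so finding some is unsurprising. She has no need to order labelled versions for this decision. If a remaining hit later receives a dye or other cargo, she should measure that conjugate afresh.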